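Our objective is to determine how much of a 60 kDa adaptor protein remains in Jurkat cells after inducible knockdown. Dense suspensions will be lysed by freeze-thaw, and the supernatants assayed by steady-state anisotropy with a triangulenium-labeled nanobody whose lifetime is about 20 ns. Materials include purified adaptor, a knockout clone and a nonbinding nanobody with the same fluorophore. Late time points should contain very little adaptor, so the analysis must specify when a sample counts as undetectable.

The threshold will be set only after nucleic acids have been degraded. DNA and RNA remain dissolved through centrifugation and can retard the free nanobody, so an untreated supernatant could appear to contain residual adaptor. They therefore take priority over scatter as an explanation for high blanks.

Cells at 50 million per mL will undergo three freeze-thaw rounds in PBS, 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Each sample will receive Benzonase-type nuclease (37 °C, 90 minutes), centrifugation (20,000 × g, 4 °C, 20 minutes) and probe (10 minutes).

A pilot will set the dose at which the nonbinding probe's anisotropy stops falling, against buffer and no-enzyme references. We will report the drop as nuclease-sensitive background without assigning a mechanism. If immunoblots show adaptor loss, digestion will be done colder. Persistent background will prompt probe-free readings, followed by nonspecific-binding tests.

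After subtracting paired control readings, we will calibrate below saturation in identically treated knockout lysate, keeping total lysate equal. Samples below 3.3 × (standard deviation of digested blanks)/slope will count as undetectable.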